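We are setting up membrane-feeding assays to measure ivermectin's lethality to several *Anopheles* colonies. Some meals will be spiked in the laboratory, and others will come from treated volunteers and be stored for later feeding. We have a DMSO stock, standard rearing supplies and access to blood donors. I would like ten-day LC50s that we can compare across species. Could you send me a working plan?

The meal and the adult diet matter most. Avoid plasma alone, which is less lethal than whole blood to *An. dirus* and more lethal to *An. minimus* at the same concentration. Controls cannot expose this, and corrections cannot be transferred between species. Also keep supplementation short, since vitamins continued until fasting can inflate the *An. dirus* LC50 by around two thirds.

1. Give newly emerged adults 5% multivitamin syrup with 5% sucrose for 48 hours, then 10% sucrose alone. Change the cotton daily. This appears to improve control survival with little LC50 shift.
2. Provide only water for 16–20 hours before feeding at 5–7 days old.
3. For spiked meals, dilute the stock in human AB-positive plasma in amber glass, and add one part to 99 parts fresh whole blood. Saline in plastic can lose much of the drug.
4. For volunteer samples, separate and freeze plasma at collection, because mosquitoes feed poorly on thawed whole blood. On feeding day, add fresh, compatible red cells to a hematocrit of about 0.45. Meal concentration equals plasma concentration × (1 − hematocrit).
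5. Test those rebuilt meals against fresh blood at matched, partly lethal concentrations in every species, as equivalence is not established.
6. Pilot a range spanning each colony's response, including drug-free controls. Hold engorged females on 10% sucrose and score deaths for ten days.
7. Fit mortality = b + (1 − b) × C^h / (LC50^h + C^h), where C is meal concentration, b is fitted baseline mortality and h is the slope.
8. In early runs, keep part of each cohort on sucrose alone, and confirm that the vitamins keep b low without materially moving the LC50.

Support for these choices is narrow, and the survival advantage is uncertain. Recheck them for your colonies and syrup, and whenever you change compounds.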